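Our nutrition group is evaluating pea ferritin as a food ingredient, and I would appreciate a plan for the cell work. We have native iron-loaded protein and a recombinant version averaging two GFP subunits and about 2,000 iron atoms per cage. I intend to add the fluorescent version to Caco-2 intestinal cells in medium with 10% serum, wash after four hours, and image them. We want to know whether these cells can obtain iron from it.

Make recovery from iron deficiency your main assay, using the native protein. Your fusion has 2 ÷ 2,000, or 0.001, tags per iron atom, so a useful dose of iron could arrive with undetectable fluorescence. GFP could also interfere with binding, and well-fed cells have no deficiency to correct.

1. Deplete the cells with deferoxamine, then wash thoroughly. Confirm that transferrin receptor mRNA has risen and that viability and fluorescent dextran uptake remain normal.
2. Switch to serum-free medium without added transferrin.
3. Give separate wells loaded ferritin, iron-free ferritin, heat-denatured loaded ferritin, ferric ammonium citrate, or buffer. Match the iron across the iron-containing treatments.
4. Measure the fall in that transcript by quantitative PCR, choosing the duration from a pilot time course.

Intestinal cells absorb free iron, so the salt may work too. In that case, test a protein-free filtrate of ferritin incubated in medium, to see whether leaked iron explains the recovery.

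Rescue beyond that filtrate supports ferritin as a source without proving that whole cages enter. Treat dark images as inconclusive.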